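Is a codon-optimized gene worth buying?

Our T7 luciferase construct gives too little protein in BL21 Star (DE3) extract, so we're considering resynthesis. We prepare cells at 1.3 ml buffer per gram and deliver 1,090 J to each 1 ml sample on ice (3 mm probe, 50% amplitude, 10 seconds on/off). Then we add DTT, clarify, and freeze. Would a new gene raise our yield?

Your 1,090 J/ml is roughly twice the optimal sonication dose, so check the extract before blaming codons. Immediate freezing suits this strain near 540 J/ml, but sacrifices yield after such harsh lysis.

Prepare extract at both doses. Freeze half of each after clarification, and give the rest a run-off incubation at 37°C for an hour, followed by a second spin. Compare soluble luciferase across all four. Expect some recovery at your current dose, though how much is uncertain, and probably the best yield at 540 J/ml without incubation. Consider resynthesis if that comparison still leaves you short.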